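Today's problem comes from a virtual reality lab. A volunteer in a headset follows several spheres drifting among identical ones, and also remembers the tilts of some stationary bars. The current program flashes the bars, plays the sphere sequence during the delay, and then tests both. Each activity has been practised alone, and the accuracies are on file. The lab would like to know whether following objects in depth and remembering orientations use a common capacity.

Look at what each task has to endure. The tilts must outlast the entire sphere sequence, while the spheres get an interval to themselves and may take priority. Memory can end up paying the whole bill, and you would wrongly call tracking independent. Matching difficulty won't cure that, and neither will dropping the first response.

So put them on one clock. Show the bars and mark the target spheres together, for a little over a second. Replace the bars with neutral placeholders while the spheres move. Then freeze the scene, highlight one sphere and bring back the bars at the same instant. Only now do you announce which question to answer, chosen at random.

Run the same scenes with instructions to do just one task, tuned to about 75% correct. For each person and task, subtract dual-task log odds of success from single-task log odds. Two positive costs indicate mutual interference, though it might arise during encoding.

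This advice rests on small samples tracking dots, so check each headset wearer's pattern before you average.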